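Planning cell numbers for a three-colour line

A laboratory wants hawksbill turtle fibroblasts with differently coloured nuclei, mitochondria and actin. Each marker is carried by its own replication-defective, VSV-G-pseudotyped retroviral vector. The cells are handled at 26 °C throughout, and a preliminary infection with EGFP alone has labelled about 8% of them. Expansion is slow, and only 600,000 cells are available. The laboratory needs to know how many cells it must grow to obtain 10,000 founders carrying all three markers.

The fraction of cells receiving k independent vectors is pᵏ, where p is the single-vector efficiency, and in cool-grown reptile cells p depends strongly on infection temperature. The starting number required is N = target/pᵏ.

Taking 8% as fixed gives 10,000/0.08³, or about 20 million cells. However, that efficiency was obtained at 26 °C, where mammalian retroviral vectors perform poorly. Sea turtle fibroblasts can withstand overnight infection at 37 °C, which may lift p to around one third. The requirement then falls to about 270,000 cells before sorting losses. Temperature should therefore be settled before anyone expands the culture or concentrates the vectors.

The expected gain rests on little evidence, and halving p multiplies N by eight, so p must be measured locally. All vector work is done at biosafety level 2.

1. Bring six-well cultures to approximately 40% confluence at 26 °C.
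2. Apply 2 mL per well of filtered EGFP supernatant diluted equally with complete medium, with polybrene at 4–8 µg/mL.
3. Expose replicate wells for 16 hours at 26, 30 or 37 °C in humidified 5% CO₂, holding batch and dose constant. Accompany each set with vector-free wells, with and without polybrene.
4. Exchange the inoculum for 2 mL of fresh medium and continue all culture at 26 °C.
5. Measure fluorescence near day three and on days five to seven. Select the condition with the most viable positive cells that resume growth. If 37 °C is harmful, reduce the exposure or use 30 °C.
6. Recalculate N, using p measured at the dose each vector will have in the final mixture, and infect with all three under the selected condition.

Because independence is an assumption and sorting loses cells, start with a generous surplus. Confirm all three proteins in the finished line, and compare its karyotype and morphology with those of the parental fibroblasts.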